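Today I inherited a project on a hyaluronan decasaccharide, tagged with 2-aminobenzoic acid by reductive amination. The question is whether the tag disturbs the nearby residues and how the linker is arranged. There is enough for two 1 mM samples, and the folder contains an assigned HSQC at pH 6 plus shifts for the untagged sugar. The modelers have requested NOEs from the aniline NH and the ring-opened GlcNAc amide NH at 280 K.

With five amides in this molecule, I could easily judge conditions by the wrong peaks. Only the opened residue's amide and the aniline NH should decide my pH.

Textbook exchange rates would have me stop near 8, for fear of losing the amide. But this amide can still give restraints above 9, and the aniline NH likely keeps exchanging by acid catalysis well past neutrality. I should expect an optimum nearer 9.4. That number belongs to one tetrasaccharide, so I'll verify it for my longer chain.

One sample, in 95% H2O and 5% D2O, will go from pH 6 to about 10 at 280 K, with a 1D spectrum at each point and extra points beyond 8.5. Whichever pH gives the best signal for the weaker partner gets the NOESY.

I'll also assign an HSQC there and overlay it on the inherited one. If the proton and carbon shifts barely move, I can reasonably apply the model down to pH 6. If they move substantially, I'll warn the modelers that it may hold only in base. The untagged sugar's shifts will show which residues are undisturbed, and I'll fit the linker as several conformers using its NOEs and three-bond couplings.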